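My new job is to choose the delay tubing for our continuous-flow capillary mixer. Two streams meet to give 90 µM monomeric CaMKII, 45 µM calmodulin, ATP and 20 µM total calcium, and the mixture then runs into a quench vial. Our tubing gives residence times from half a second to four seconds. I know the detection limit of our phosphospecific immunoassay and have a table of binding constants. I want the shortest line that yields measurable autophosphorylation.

Most people would start by putting 20 µM into an equilibrium binding equation and passing only the fully loaded calmodulin to the kinase. That could promise me something like a hundred times too much product. Leaving out partly loaded binders loses severalfold, but assuming equilibrium gains far more. Each slice of fluid has a small calcium allowance, and the quick N-lobe tends to empty while the slow C-lobe is still filling.

I will therefore integrate the binding reactions over residence time. Three occupancies per lobe make nine states, or eighteen counting kinase complexes, and I must conserve calcium and balance every binding cycle. Paired complexes get a phosphorylation rate near 1 per second when full and 0.05 to 0.1 per second with one lobe loaded. After confirming that full species stay at or below 5 µM, I will vary pairing affinity and pick the earliest time that reliably clears detection.

The hundredfold figure is only a comparison between well-mixed models, so I will test one line before cutting the rest.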